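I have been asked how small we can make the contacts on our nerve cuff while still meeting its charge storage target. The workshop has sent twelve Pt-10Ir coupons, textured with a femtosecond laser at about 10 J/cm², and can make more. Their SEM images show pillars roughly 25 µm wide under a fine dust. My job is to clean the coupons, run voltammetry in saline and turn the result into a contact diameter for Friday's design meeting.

The area I need is the target charge divided by storage per area, so any texture lost in cleaning makes my contact too large. The dust must go, since it stores charge but detaches during cycling. However, a minute of ethanol sonication can snap 5–10 µm pieces off these pillars, and they would still look convincing afterward.

I will use a CO₂-snow jet, aimed about 30° to the stage. It stabilizes the surface similarly and generally preserves more storage and capacitance, though it also takes pieces up to 2–4 µm. Photographing identical spots before and after, at 1,000×, 5,000× and 20,000×, will show me the mildest distance and duration that clear the dust.

Then I will give at least three sprayed and three uncleaned coupons 45 cycles in phosphate-buffered saline, from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s. If the sprayed surfaces change much less under SEM, I will size the contact from their one-cycle ∫|I|dt per geometric area. My report must say that implanted durability is untested.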